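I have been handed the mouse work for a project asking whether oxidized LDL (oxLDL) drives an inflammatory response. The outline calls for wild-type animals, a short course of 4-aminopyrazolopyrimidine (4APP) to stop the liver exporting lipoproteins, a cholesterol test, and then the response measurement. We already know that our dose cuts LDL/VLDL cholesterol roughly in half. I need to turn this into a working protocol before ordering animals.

What would I conclude if the response stayed the same? With cholesterol alone, I could conclude very little. As fractions of vehicle, total oxLDL ≈ LDL concentration × oxidation per unit of LDL. The mice will keep oxidizing their leftover LDL, and the second term can almost double as the first halves. I should plan on exposure staying around 100% of vehicle. That calls for a pilot.

1. I will have EDTA and antioxidants waiting in the tubes. Cholesterol will serve as evidence of drug action only.

2. I will dot equal plasma volumes beside native and oxidized LDL standards, then probe with E06 for oxidized phospholipids and with an antibody to apolipoprotein B (apoB).

3. My pass criterion will be lower oxLDL per mL, with the margin set from replicate precision and scatter among vehicle mice. Everything else hangs on this. E06/apoB gets its own column, because oxidation per particle can increase without any change in exposure.

4. For an independent estimate, I will purify LDL by gel filtration, from pooled plasma if volumes are short. I will assay 8-isoprostane or lipid hydroperoxides at equal protein and multiply by relative LDL concentration.

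5. If the pilot fails, I will go after oxidation as well, using mice without the oxidase Nox2. Their oxLDL is low but detectable. Losing Nox2 changes other things, so drug versus vehicle must be judged within each genotype.

6. If depletion weakens the response, I will try rescuing it with oxLDL and native LDL matched for apoB, expecting only oxLDL to work. Each native lot needs a check for background oxidation first.

My expectation rests on sparse, partly inferred evidence from short dosing in C57BL/6 mice, with no settled mechanism and nothing on vascular function. Extending the course, using hyperlipidemic animals, or switching to a clearance-promoting drug would mean piloting again.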